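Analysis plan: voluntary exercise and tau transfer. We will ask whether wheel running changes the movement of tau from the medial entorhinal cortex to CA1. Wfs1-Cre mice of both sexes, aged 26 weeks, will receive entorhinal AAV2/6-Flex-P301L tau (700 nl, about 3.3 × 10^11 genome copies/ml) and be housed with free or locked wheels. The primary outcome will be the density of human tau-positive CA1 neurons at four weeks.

Injections will target DV −3.3 mm, at AP −4.85 and ML +3.45 mm from bregma. This depth favors CA1 and largely spares the dentate gyrus. Genotype alone cannot secure that pattern, because DV −3.7 delivers tau to the dentate and weakens the CA1 signal we intend to measure.

A few pilot animals at each depth will undergo HT7 staining and human MAPT in situ hybridization at four weeks. Enrollment will begin only when dorsal injections give CA1 tau, little dentate labeling and few CA1 cells expressing the transcript themselves.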